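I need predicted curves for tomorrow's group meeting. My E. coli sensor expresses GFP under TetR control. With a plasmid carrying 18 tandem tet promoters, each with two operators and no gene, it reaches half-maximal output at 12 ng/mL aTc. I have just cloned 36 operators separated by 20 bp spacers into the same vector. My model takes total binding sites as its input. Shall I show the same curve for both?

Reusing the curve would probably overstate the new midpoint and fold induction while understating leak. TetR is sequestered more strongly by bare, spaced operators than by the same number within intact promoters, whether or not a gene follows.

Sketch a midpoint below 12 ng/mL, a raised baseline and reduced fold induction. Label it qualitative, because the evidence is too narrow to give a multiplier. Then titrate both plasmids and the empty vector, extending to lower aTc doses, and give each architecture its own fitted potency in your model.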